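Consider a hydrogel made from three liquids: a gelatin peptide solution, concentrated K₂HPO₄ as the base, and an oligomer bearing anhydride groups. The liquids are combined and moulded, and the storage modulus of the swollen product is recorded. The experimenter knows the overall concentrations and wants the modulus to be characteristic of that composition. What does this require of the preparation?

Modulus reflects the network, which depends on where the peptide is when bonds form. Concentrated phosphate creates a temporary precipitate in peptide solution, whereas the oligomer creates lasting bonds from first contact. Combining everything together therefore fixes a passing unevenness into a weaker gel.

It follows that dissolution must finish before reaction begins. Since only the oligomer starts cross-linking, withhold it. Mix peptide and phosphate thoroughly for at least 30 s, continuing until clear. Then add an equal volume of oligomer solution, vortex for 5 s and mould promptly.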